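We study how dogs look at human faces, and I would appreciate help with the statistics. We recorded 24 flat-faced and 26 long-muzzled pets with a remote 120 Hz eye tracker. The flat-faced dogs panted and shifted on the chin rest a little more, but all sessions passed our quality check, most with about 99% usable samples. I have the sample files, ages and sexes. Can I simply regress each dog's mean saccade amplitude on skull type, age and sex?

Run that regression, but pair it with one that accounts for tracking loss. Panting and shifting may interrupt tracking, and a saccade lasting only a few samples is easily cut short. Flat-faced dogs could then seem to make smaller movements despite passing your check. Even if skull shape causes the panting, amplitude lost this way is a recording error.

1. Calculate each dog's percentage of invalid samples during face presentation. Compare skull types with a rank-sum test, and plot amplitude against that percentage.
2. Fit `amplitude ~ skull_type + age + sex + percent_invalid`, keeping the percentage continuous. This is the essential step.
3. Present the skull-type estimates from both models and the loss slope, all with confidence intervals. Note whether the estimate shrinks or merely becomes less precise.
4. Confirm that the groups share a range of loss, since adjustment fails otherwise. If a few dogs dominate, refit without them.

Call the difference robust only if it persists. Otherwise, say that skull type and tracking quality cannot be disentangled. The evidence for this bias is limited and comes from children, so let your two fits show its size in dogs.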